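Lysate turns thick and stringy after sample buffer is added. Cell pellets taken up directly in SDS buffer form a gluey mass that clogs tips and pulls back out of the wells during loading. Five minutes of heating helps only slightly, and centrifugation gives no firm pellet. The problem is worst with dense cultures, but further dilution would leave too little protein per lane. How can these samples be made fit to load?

The glue is genomic DNA released by SDS, and shearing it will thin the samples without dilution. Use a probe sonicator at low power for three bursts of 5 to 10 seconds, keeping the tip submerged to avoid foam. Then heat as usual and spin for five minutes at full speed at room temperature. A sample is ready when it drips from the tip without trailing a thread.

Without a sonicator, pass it about ten times through a 21 gauge needle and then a 25 gauge, using a Luer-lock syringe. For small volumes, a spin homogeniser column or vortexing with glass beads is easier.

For future pellets, digest the DNA first. Resuspend in a mild lysis buffer containing EDTA-free protease inhibitors, 2 mM magnesium chloride and about 100 to 250 U/ml Benzonase, leave for 15 to 30 minutes on ice, then add 4× sample buffer to reach your usual final volume. The order matters because the SDS in sample buffer inactivates the enzyme. Where immediate denaturation is important, as for phosphoproteins, stay with direct SDS lysis and sonication.

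It also helps to flick each pellet into a slurry before adding buffer, so that it cannot form a lump with unlysed cells inside.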